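A fluorescence ratio, Fv/Fm, is meant to tell us whether stored algae are in working order. After long darkness it can look healthy although photosynthetic electron flow is undetectable, because it reports only the potential of whatever machinery still fluoresces.

Similarly, pancreatic precursors grown from stem cells can display both standard identity markers yet yield few insulin-making cells, possibly because they are patterned partly towards intestine. Both tests certify a prerequisite and leave the outcome unexamined.

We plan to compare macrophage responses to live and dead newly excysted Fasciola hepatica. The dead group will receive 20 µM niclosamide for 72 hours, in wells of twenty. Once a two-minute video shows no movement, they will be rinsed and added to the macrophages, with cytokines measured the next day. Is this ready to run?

Here too, an easy sign vouches for a harder outcome, and anything stalled between them passes as a success. Stillness corresponds to the ratio or the markers, and death to electron flow or insulin production. Our "dead" group would probably be largely alive, spoiling the comparison.

Juveniles can survive three motionless days at about a thousand times niclosamide's motility IC50, the concentration that halves movement. Neither total nor potent immobilisation establishes killing, so validate the preparation first.

1. After filming, wash sample wells three times in phosphate-buffered saline at 37°C.
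2. Stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness.
3. Score green-only flukes as viable and red-only flukes as dead, listing ambiguous ones separately.
4. If viable flukes remain, change the killing method and stain again before labelling any batch dead.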